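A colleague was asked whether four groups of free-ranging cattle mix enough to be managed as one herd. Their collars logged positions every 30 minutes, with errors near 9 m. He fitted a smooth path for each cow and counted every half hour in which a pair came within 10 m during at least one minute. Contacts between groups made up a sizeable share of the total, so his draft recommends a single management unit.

That share could be high partly because contacts within groups were erased. Fitting cows individually finds rare meetings, but may displace companions for whole half hours, so accepting any close minute does not protect them. They can lose more contacts than they acquire.

Before recommending anything, he should tabulate raw and fitted daily rates for each pair, split by whether the cows share a group. Where rates fall, he should inspect fitted distances at recorded contacts. He should then report the mixing share from both sources and call the recommendation provisional if they disagree.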